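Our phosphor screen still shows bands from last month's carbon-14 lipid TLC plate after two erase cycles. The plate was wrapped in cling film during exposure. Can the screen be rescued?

Probably, yes. Bands that survive a month and two erases make me suspect carbon-14 on the surface, since lipids and residual solvent can get through cling film. A stubborn image from a heavy exposure is the other likely cause, especially if your eraser lamps are ageing.

To tell them apart, erase the screen and scan it immediately. Then erase again, leave it in a clean, empty cassette for your usual exposure time, and rescan at the same settings. Bands that build up substantially point to contamination, while bands that fade with each cycle are a leftover image.

1. If it is contaminated, check that it has a protective coating, because uncoated tritium screens are damaged by wet cleaning. Wipe a coated screen gently with a lint-free cloth and intensifying screen cleaner, followed by a little ethanol if the manufacturer allows it. Lift off any silica first so that it cannot scratch, and keep liquid away from the edges. Count the wipes and treat them as radioactive waste. Clean the cassette and check the scanner bed too, then dry the screen, erase it and repeat the blank exposure.

2. If it is a leftover image, erase for 30 to 60 minutes on a bright white light box, rescan, and repeat while the signal keeps falling. A screen that clears on another eraser means your lamps need replacing.

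If cleaning leaves the bands unchanged, the label has probably soaked into the coating, and it will not decay away. Mark that area and use the rest of the screen, or replace it if you need the whole surface for quantification. Background subtraction is unreliable for weak bands lying over the old ones.

For future plates, allow at least an hour in the fume hood, and longer if they still smell of acetic acid. Thin Mylar, a few micrometres thick, is a better barrier than cling film and still passes much of the carbon-14 signal.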